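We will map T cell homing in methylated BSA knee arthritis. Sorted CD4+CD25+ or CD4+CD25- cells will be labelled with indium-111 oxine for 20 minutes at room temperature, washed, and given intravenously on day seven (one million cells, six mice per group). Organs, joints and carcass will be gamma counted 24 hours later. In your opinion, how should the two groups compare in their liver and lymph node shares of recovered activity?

The CD25+ group should have a larger liver share and a smaller lymph node share than the CD25- group. Most CD25- cells are naive, with the high CD62L and CCR7 needed to enter nodes from blood. The CD25+ population includes more effector or memory-like cells, which enter nodes less efficiently and are more readily retained in the liver.

Labelling damage could also send activity to the liver. However, both groups receive the same brief treatment, and at customary indium doses lymphocytes generally home well over 24 hours, so this should add a shared background without reversing the comparison. Expressing counts as shares of recovered activity also allows for differences in uptake and injected dose.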